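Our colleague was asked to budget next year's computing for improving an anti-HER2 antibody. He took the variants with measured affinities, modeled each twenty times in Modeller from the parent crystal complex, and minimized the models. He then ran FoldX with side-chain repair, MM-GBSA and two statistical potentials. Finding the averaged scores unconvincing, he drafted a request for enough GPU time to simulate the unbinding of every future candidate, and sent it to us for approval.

Comparing scores on one set of models is customary, but it charges the scores with any faults of the program that built the models. His careful preparation doesn't rule those out, because repair keeps the backbone fixed, minimization moves it little, and an average retains whatever its members all get wrong. A different builder can as much as double a correlation. Support for gains that large is limited, but checking is cheap, and unbinding simulations are not necessarily more accurate.

We recommend holding the request until he has done the following:

1. Rebuild the parent and all measured variants in Rosetta, about twenty models each, without changing the template or later minimization. This step matters most.
2. Apply the same four scores with their usual preparation, and correlate variant means with ΔG = RT ln Kd for each builder.
3. Add models if correlation is still rising with ensemble size.
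4. Bootstrap over variants to compare builder–score pairs, and verify the best on variants excluded from selection.

If a fast pair holds up, the money is better spent testing a broad set of candidates at the bench.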